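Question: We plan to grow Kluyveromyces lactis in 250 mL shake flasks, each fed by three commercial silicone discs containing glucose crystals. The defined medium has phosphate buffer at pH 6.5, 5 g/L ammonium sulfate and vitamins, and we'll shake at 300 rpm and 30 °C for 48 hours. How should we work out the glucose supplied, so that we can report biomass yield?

Best answer: Your feeder sits in the liquid it feeds. The output of such a device can depend on what soaks into it, so a rate obtained in one solution needn't hold in another.

The ingredient I'd watch is your roughly 75 mM ammonium. Standard silicone release plates deliver about half as much measurable glucose above 20 mM ammonium as without it, even at matched pH and osmolality, possibly through a reaction within the matrix. If your discs do likewise, a plain-buffer figure would double the estimated feed and halve the yield. That's only a suspicion, since one high-release silicone is almost unaffected.

So calibrate those very discs in your full medium, without cells, at your volume, temperature and shaking speed. Assay three separate flasks per time point over the 48 hours, weighing them to correct for evaporation. Fit a line to glucose mass against time, keep the intercept for the initial burst, and calculate yield from the total.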